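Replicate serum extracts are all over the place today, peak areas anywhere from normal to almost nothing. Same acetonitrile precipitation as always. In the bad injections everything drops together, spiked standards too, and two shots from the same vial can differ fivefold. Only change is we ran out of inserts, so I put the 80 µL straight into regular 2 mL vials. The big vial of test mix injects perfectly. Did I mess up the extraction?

Your extraction is probably fine. The needle is almost certainly barely reaching the liquid and drawing air, because 80 µL forms only a shallow layer in a 2 mL vial. A bad extraction couldn't make two shots from one vial differ fivefold.

To confirm, put 80 µL of test mix in a regular vial and inject it three times. It should turn erratic too.

Transfer the extracts to borrowed inserts, tapered vials or a compatible conical well plate, flick out any bubbles, and rerun everything, since even the normal-looking injections may be short. Check needle clearance before using a new format.

Failing that, dilute all extracts equally to about 400 µL with matching solvent, if you can spare the sensitivity. Meanwhile, keep them cold and replace the pierced caps.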